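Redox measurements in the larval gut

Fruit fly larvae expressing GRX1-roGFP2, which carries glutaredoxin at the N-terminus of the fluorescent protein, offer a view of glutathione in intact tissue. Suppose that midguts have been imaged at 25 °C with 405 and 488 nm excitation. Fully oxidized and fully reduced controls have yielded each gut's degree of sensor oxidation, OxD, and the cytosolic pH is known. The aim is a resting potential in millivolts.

Calculate E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7), taking E°′ as about −290 mV for this fusion. The customary −280 mV describes free roGFP2 and would make every gut appear about 10 mV too oxidizing. Although a catalyst cannot move an equilibrium, attaching glutaredoxin changes the sensor protein itself and can lower its midpoint. The evidence is limited and the mechanism unproven, so check by titrating free and fused proteins side by side in DTT buffers at pH 7.0. Report the midpoint and pH you used.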